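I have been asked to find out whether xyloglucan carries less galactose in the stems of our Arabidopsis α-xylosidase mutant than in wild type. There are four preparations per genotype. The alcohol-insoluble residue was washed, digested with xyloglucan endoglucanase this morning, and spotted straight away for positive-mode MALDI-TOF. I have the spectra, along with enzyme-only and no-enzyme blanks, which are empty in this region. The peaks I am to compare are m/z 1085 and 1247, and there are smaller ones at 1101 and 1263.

First I need to decide what to do with the peaks 16 Da higher. Potassium in place of sodium adds 15.974 Da, an extra oxygen adds 15.995 Da, and our instrument cannot separate the two. That matters for free oligosaccharides extracted from germinating xylosidase-deficient seeds, which can be substantially oxidized. For those, I would book negative-mode LC-MS/MS and look for a retained 15.995 Da shift and a cross-ring loss of 136 Da instead of 120 Da.

These fragments, though, were cut from washed wall polymer this morning. The free sugars left with the alcohol washes, and the empty no-enzyme blank agrees. Potassium adducts are the reasonable reading of a fresh digest, so I will do the ordinary profiling.

1. I will check the calibration and apply the same baseline correction to every spectrum.
2. I will assign 1085.34 and 1101.31 to the sodium and potassium adducts of Hex₄Pent₃. The peaks at 1247.39 and 1263.36 are the same adducts of Hex₅Pent₃, whose additional hexose I take to be galactose in this digest.
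3. I will integrate all four peaks in the same way, rejecting saturated spectra, and add the two adduct areas for each sugar.
4. I will divide the Hex₅Pent₃ total by the combined total of both sugars to get the galactosylated share of this pair.
5. I will average any replicate spots within each preparation, then compare genotypes using the four preparations as independent replicates.
6. I will report the difference with its confidence interval, calling it a relative signal because I have no response standards.

Before drawing a conclusion about the whole polymer, I will ask to include any larger fragments, since they can carry galactose too. The spectra already collected are enough for the requested comparison, and I can start integrating now.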